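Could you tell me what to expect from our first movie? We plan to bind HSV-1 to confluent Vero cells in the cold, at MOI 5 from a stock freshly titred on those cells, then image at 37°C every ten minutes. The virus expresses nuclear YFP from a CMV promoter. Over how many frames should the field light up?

Uninfected cells are the usual concern, but your dose should reach over 99% of them. I'd look instead at the distance between the step you synchronize and the one you watch. Whatever lies between them can add its own variable delay, so cells released together drift apart.

You release entry and watch expression, and much of the drift probably happens inside the nucleus. Expect onsets across eighteen or more frames, with the middle half taking five or six. You might blame sloppy binding and waste weeks perfecting it.

Even synchronizing nuclear entry leaves most of that spread. What helps most in this system is warming to 39°C. After the cold wash, give small chambers one volume of ice-cold medium, immediately add four volumes at 42°C, and keep the stage at 39°C. Raise the MOI to about 20 as well, which roughly halves the wait from first to median onset. Your promoter is heat-responsive, so confirm any gain with a native viral gene.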